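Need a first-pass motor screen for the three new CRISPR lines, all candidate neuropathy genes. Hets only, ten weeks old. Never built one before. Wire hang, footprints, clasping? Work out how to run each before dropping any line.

I'll use all three, with wire hang as the main readout, but won't drop a line on a negative. Ten-week hets can easily hide recessive or late-onset disease. Aim for 12 hets and 12 wild-type littermates per line, balanced for sex, weighed and tested blind at a fixed time after 30 minutes of acclimation. Practise on spare mice first, ideally including a known neuropathy mutant.

Clasping goes first on day one. Film three ten-second lifts by the tail base. Score 0 for splayed legs, 1 for one retracted over half the time, 2 for both partly retracted that long, and 3 for both fully retracted. Mildly affected hets may take minutes to close their legs, so if a line looks normal, film one continuous six-minute suspension on day three, with ethical approval, stopping for distress. Compare the angle between the hindlimbs with wild types at 1 to 2 and 4 to 5 minutes, looking for late narrowing.

Footprints follow the brief lifts. Paint front and hind paws different nontoxic colours and use a paper-lined runway, about 50 by 6 cm, ending in a dark box. After two practice runs, measure stride, base width and toe spread from three steady runs.

For wire hang on day two, invert a grid 40 cm above padding. Run three trials, capped at 300 seconds, 15 minutes apart, repeating deliberate jumps. Analyse each mouse's best time, accounting for weight and capped trials.

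I'll repeat any hits in fresh animals. Before dropping a negative line, I'll test homozygotes if viable, retest hets at six and twelve months, and check nerve conduction and histology.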